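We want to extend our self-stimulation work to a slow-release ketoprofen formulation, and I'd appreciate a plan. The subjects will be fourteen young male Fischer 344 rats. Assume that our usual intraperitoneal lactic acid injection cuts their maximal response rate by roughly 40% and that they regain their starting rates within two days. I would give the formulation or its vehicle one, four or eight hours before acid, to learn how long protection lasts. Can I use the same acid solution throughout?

Most people would simply give every rat the lab's usual solution, and here that is correct.

A common concentration causes trouble when it has to serve both sexes. In young Fischer 344 rats, 1.8% reduces maximal rate in females without doing so in males, whereas the 5.4% that works in males may depress females for weeks. Results differ between labs, so a mixed cohort needs its own ascending pilot in each sex.

Your rats are all male, however, and your solution gives them a partial drop that wears off. You have no second sex to match, and you already have the local evidence that a pilot would supply.

Pair formulation and vehicle sessions at each delay, counterbalance their order, and hold the acid concentration and volume fixed. Leave enough time for the formulation to clear, and have each rat at its starting baseline before the next session. Express post-acid rate as a percentage of the pre-drug baseline, then report the longest delay at which the formulation still outperforms vehicle.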